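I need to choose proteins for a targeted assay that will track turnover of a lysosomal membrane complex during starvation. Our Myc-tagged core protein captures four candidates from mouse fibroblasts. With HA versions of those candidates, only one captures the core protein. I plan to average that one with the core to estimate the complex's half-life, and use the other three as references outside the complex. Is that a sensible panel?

Lopsided pull-downs can arise among true subunits, perhaps because tags are buried or capture disrupts binding. Your references could therefore be inside the complex. Assign them by native PAGE first, counting as members those that consistently run with the core and precipitate specifically in either direction. Add untagged fibroblasts, since anti-HA background can resemble an assembly. If a candidate shows no band, detergent may have peeled it away, so work down a concentration series before reclassifying or retagging it. This has not held uniformly across labs, so check whether core knockdown removes the matching bands.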